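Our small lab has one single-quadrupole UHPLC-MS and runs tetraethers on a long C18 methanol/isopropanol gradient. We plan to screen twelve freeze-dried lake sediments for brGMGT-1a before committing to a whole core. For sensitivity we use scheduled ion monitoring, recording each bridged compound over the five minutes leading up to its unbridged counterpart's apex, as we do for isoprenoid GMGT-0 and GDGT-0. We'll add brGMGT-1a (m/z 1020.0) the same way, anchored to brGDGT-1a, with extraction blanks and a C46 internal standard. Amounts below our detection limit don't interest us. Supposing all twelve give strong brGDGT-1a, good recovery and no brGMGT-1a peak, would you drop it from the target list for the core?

We can set aside failed extraction and poor instrument response, given strong brGDGT-1a and good recovery. The bridged compound is chemically similar enough that wholesale selective loss is unlikely, and amounts below detection don't interest us. Twelve samples could miss a restricted interval of the core, but that is an ordinary limit of screening.

Those controls don't tell us whether we were recording m/z 1020.0 when the compound eluted. Our window assumes that bridging moves the branched molecule earlier by less than five minutes, because it does so for the isoprenoid pair. How much room does that leave? If we guess that brGDGT-1a elutes at 30 minutes, a 10% reduction in retention is three minutes and a 20% reduction is six. Either is plausible for a cross-link that changes how the chains contact C18. The smaller branched compounds also elute in a different part of the gradient, where solvent strength differs, and their bridge need not have the same geometry. The uncertainty in the offset is therefore about as large as the window itself.

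A peak perhaps half a minute wide need only fall slightly outside that window to vanish entirely. It would do so in every sample, however abundant it was, so twelve negatives provide no protection. Neither C46 nor the unbridged anchor would reveal the mistake. By comparison, recording one ion throughout the run costs little: adding a channel to five or ten others reduces dwell time by about 10 to 17%, and twelve reinjections take roughly a day.

We would not drop it yet, because there is a real risk that the schedule produced the absence. We would reinject the existing extracts with m/z 1020.0 monitored across the whole gradient, alongside an extract known to contain brGMGT-1a to locate it and distinguish it from isobaric brGDGT-1b. If the twelve are still blank at that retention time, we can drop it.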